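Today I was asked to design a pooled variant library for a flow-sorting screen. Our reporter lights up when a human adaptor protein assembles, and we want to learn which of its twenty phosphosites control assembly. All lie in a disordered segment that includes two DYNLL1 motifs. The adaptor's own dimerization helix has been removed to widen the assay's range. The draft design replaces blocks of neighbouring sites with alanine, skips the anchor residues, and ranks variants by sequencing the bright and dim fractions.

Reads accumulate in the dim fraction whenever a variant assembles poorly, whatever the reason. The sorter cannot distinguish a missing phosphate from a looser grip on DYNLL1. Skipping anchors does not solve this, because the bound strand is about eight residues long and changing a serine five residues upstream can weaken it. A second weakened motif adds to the loss, and we have removed the helix that might compensate.

I will redraw the blocks to exclude each predicted footprint, meaning the anchor, at least five residues upstream and a small margin downstream, with ambiguous positions included. Footprint sites will form a separate set of single and combined variants. No variant meant to test one motif alone will carry a change beside the other. The parent and an anchor-disabled variant will set the scale.

Because my boundaries are predictions, I will retest dim variants for partial binding loss, with the kinase inactive and active. I will also compare their unphosphorylated fragments with wild type. A hit that loses both signal and binding needs more evidence before I call it phosphoregulation.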